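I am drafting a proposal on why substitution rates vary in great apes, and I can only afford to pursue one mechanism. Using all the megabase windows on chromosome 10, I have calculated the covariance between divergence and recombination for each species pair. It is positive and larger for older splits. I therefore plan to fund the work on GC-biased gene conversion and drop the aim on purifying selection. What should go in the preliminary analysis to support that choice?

Keep both aims until you have examined the interior separately. Ape chromosome ends combine heavy recombination with roughly 5% faster divergence, probably partly through gene conversion. That can be enough to hide an opposite relationship elsewhere.

Overlay divergence profiles for progressively older splits and see whether the ends lift. If so, recalculate your covariances on the middle half, trying several boundaries near the upturn. Plot both sets against split time. Each slope estimates twice the covariance between substitution rate and recombination. Bootstrap the same blocks across all pairs for intervals.

If the interior values are negative and grow more negative, substitution there is slower where recombination is higher. That is consistent with more efficient purifying selection, the very aim you would be dropping. Check whether exon density or GC content explains it, and whether the change far exceeds diversity–recombination covariances in living apes.

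Show both results, noting that trimming leaves some gene conversion and cannot exclude mutation rate variation. Other labs' results vary, so check additional chromosomes before committing the money.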